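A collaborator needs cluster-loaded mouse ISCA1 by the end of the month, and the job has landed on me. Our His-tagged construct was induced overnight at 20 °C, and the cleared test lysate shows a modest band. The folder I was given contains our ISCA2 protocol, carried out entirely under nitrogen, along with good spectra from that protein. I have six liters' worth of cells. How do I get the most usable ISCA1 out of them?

Copying the ISCA2 protocol is a gamble. Despite their kinship, ISCA1 may precipitate during oxygen-free purification, whereas cold work in air can leave it soluble with most of its [2Fe–2S] intact and able to transfer. That does not hold in every lab's hands, so I should pilot equal portions of cells both ways, changing only the atmosphere.

I see three outcomes. If both portions give protein but the absorbance spectra disagree, I stay under nitrogen, because oxygen can convert or relocate a cluster without removing it. If the spectra agree, I scale up whichever recovers more cluster: soluble monomer in moles, times the lesser of iron and sulfide per monomer, divided by two. If only air succeeds, I look for bands near 320 and 420 nm and confirm the type independently, using Mössbauer spectra of ⁵⁷Fe-labeled cells with and without induction.

Before shipping, I will freeze and thaw one aliquot to see whether the cluster survives. My cover note must say that transfer assays still need anaerobic conditions.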